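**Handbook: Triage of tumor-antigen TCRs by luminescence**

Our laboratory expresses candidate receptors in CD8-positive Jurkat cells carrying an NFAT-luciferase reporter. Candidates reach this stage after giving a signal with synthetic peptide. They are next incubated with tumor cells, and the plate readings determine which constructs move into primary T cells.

The customary shortcut is to use one antigen-positive tumor line and discard the dark wells. However, a line can display too little of an epitope to trigger receptors that work on other targets.

1. **Plate at least two unrelated backgrounds, and include both low and high expression of full-length antigen.** All need the restricting HLA. This matters most, because both abundance and cell type may limit display.
2. **Include each background without antigen.** Receptors that signal there are reacting to something else and should be removed.
3. **Qualify targets epitope by epitope.** Require a specific signal from at least one receptor against that epitope, since added peptide and other specificities cannot demonstrate its processing.
4. **Score negatives only on qualified targets.** If none qualifies, increase expression and switch background, because the targets may be responsible.
5. **Confirm killing with primary T cells.** Luciferase reports only signaling.

This precaution rests on limited hepatitis B evidence. Check its relevance by grading antigen expression within one tumor line.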